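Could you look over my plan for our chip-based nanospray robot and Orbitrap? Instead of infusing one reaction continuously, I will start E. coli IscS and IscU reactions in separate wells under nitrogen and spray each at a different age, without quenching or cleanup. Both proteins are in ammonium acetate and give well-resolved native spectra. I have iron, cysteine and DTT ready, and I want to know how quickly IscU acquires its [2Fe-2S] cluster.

The usual approach is to keep the ammonium acetate that gives good spectra, but this buffer inhibits IscS-driven cluster assembly. Each well reacts in the solution you spray, so separate time points suffer just as continuous infusion does. Use ammonium formate, and measure its effect first, because it too is slower than Tris/NaCl.

1. Exchange IscS and zinc-depleted IscU into deoxygenated 200 mM ammonium formate, pH 8.0, keeping oxygen below 2 ppm. Residual zinc would block iron binding.
2. Prepare mixtures containing 10 µM IscU, 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT. Start each with 0.2 µM IscS when you are ready to time it.
3. Before using the robot, follow one mixture at 456 nm in an anaerobic cuvette. Run a matching reaction in 50 mM Tris, 150 mM NaCl, pH 8.0.
4. Convert absorbance to ε = A/(IscU concentration × path length). Divide the initial slope in formate by that in Tris/NaCl to estimate how much activity your spray buffer retains.
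5. Spray fresh formate reactions at ages spanning about 25–30 minutes, counting the robot's handling delay in each age. Plot cluster-bound IscU as a fraction of total IscU signal.
6. Compare this curve with the optical curve in formate. If their timing disagrees, check for oxygen entry and changes during spraying before fitting a rate.
7. Confirm that the product adds roughly 174–176 Da and shifts by about 2 Da with iron-57 or 4 Da with sulfur-34 cysteine.

Do not speed up sluggish wells with extra enzyme. Going much above one IscS per fifty IscU builds up +32 Da sulfur adducts that obscure assembly. Report the result as a rate in formate, with the optical comparison beside it, and avoid presenting it as physiological.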